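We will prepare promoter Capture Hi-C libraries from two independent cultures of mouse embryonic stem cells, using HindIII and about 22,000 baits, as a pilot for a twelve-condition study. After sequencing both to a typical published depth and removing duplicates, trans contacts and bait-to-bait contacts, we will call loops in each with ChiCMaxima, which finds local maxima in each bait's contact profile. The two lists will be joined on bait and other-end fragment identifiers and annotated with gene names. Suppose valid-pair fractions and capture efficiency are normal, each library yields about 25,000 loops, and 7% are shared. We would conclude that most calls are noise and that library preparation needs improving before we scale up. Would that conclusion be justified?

Let's follow one real loop through this. It gets crosslinked, cut, ligated and captured, and normal valid-pair fractions and capture efficiency argue against a gross failure there. The libraries could still have low complexity, though your deduplicated counts would show that.

Now, where do that loop's reads land? HindIII fragments average roughly 4 kb, and when a promoter touches one, its neighbours are close by too. So the reads spread across several fragments, each with modest counts at typical depth. ChiCMaxima then reduces that bump to the position of its maximum. With sampling noise, the summit could easily sit on one fragment in the first culture and two fragments along in the second, even after smoothing. Labs have had mixed results on how much this happens between good replicates, though.

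Then comes the join, which demands identical fragment identifiers. Our loop was detected twice, yet it has just become two unshared calls. Adding gene names afterwards won't reunite them.

Could that cost enough to matter? Suppose a summit can land on any of five fragments with equal probability. Exact agreement would be only 20%, even if every loop were real and found in both libraries. If only half were detected again, it would be 10%. That's close to your 7% with nothing wrong at the bench. Of course, spurious maxima in sparse profiles would also give low overlap, so this number can't distinguish false loops from real ones with imprecise positions. Even false calls might reflect depth or calling settings rather than preparation.

So no, the conclusion wouldn't be justified. I'd keep the preparation as it is for now and match calls from the same bait within about 20 kb. Since a wider window also creates chance matches, I'd compare that overlap with what you get from randomized calls that preserve the baits and the distribution of contact distances. Judge the pilot on the excess over that baseline.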